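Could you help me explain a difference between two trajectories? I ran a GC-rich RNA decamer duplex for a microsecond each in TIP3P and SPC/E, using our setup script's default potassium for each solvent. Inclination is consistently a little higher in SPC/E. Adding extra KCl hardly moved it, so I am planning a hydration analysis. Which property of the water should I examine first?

Pairs of trajectories like yours arise when a script selects a water model and also loads ions fitted to it. The SPC/E potassium typically makes more contacts with phosphates and the major groove, plausibly screening backbone repulsion. That probably explains much of your difference. Your salt test cannot exclude it, since inclination plateaus once roughly two-thirds of the RNA charge is compensated, yet remains sensitive to ion parameters.

Postpone the hydration analysis and do this first.

1. Run both waters with both ion sets, using equal boxes and ion numbers. Treat the mismatched pairs purely as controls.
2. Measure mean inclination, I(water, ions), omitting two pairs at either end. Replicate the runs, because the gap may be only about a degree.
3. With S for SPC/E and T for TIP3P, calculate the ion contribution as [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. Subtract this from I(S,S) − I(T,T) to obtain the water contribution.
4. Count potassium within about 3.5 Å of any RNA atom, and see whether binding and inclination rise together with the SPC/E ions.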